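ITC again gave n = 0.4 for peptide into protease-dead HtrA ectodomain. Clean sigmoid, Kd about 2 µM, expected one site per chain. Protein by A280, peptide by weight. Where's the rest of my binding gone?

My best bet is that the missing sites are already occupied. Protease-dead HtrA often carries E. coli peptides through purification because it can bind them but can't clear them. Tightly blocked sites lower n while the rest give a clean curve.

Next is concentration. A280 overestimates protein if there's scattering or nucleic acid, so check 320 nm and A260/A280 (about 0.6 when clean). Weighed peptide is often only 60 to 80% peptide, but with it in the syringe that error raises apparent n, so correcting it widens your gap. Third is a misfolded or aggregated fraction, which fresh gel filtration should reduce.

To distinguish these, run analytical SEC for oversized assemblies or void material, then acid-precipitate an aliquot and look for peptides in the supernatant by LC-MS. A clean gel won't exclude them.

If they're there, immobilise the protein on nickel resin (assuming a His tag), wash with 20 column volumes of 6 M guanidine, refold and gel filter. Repeat with about 30 µM chains and 400 µM peptide in matched buffer, quantifying the peptide by absorbance or amino acid analysis. If refolding fails, try long washes with 1 to 2 M urea.

Should demonstrably empty, folded protein still give 0.4, consider one tight site per trimer, if yours is a trimer, and test with a reverse titration or native MS. Compare it with wild type by SEC at that stage too, since a catalytic Ser-to-Ala mutation may itself change assembly.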